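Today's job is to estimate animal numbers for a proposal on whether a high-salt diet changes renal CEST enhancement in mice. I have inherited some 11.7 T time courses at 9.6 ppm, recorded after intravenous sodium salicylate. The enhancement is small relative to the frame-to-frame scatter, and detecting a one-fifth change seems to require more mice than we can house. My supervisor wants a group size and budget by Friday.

Group size depends on contrast, and salicylate itself need not give the most. Aspirin becomes salicylate within minutes and apparently reaches kidneys better, perhaps tripling the signal. That figure is weakly supported and applies to healthy kidneys, so I will budget a pilot on both diets.

With tolerability confirmed, I will compare fresh aspirin DL-lysine against sodium salicylate, each 100 µL at 300 mM intravenously, reading baseline-subtracted peaks at 30–40 minutes. Final numbers will follow from the better agent's mean and variance, since stronger contrast will not remove biological variation.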